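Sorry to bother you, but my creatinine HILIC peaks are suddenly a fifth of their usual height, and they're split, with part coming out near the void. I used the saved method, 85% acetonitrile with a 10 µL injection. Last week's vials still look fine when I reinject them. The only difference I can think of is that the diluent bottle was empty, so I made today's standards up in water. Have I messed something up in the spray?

Your spray is fine, as last week's vials show. The water is almost certainly the cause. In HILIC it's the strong solvent, so a 10 µL plug carries some creatinine toward the void while the rest is retained, giving short, split peaks. It's an easy thing to be caught by, and it won't have harmed the column.

- The best fix is to remake the standards in the method's usual diluent. If you can't find the recipe, use 85% acetonitrile with the same buffer as your mobile phase.
- If today's standards are concentrated enough, dilute one part with six parts acetonitrile, which gives about 86%, and account for the sevenfold dilution.
- For a quick check, inject just 1 µL of an aqueous standard. The peak should be smaller in area but largely back to its usual shape and retention time.

Run a couple of diluent blanks, then compare a fresh standard with last week's vial at the same concentration. If the height and shape match, carry on. If only the new one still splits, check how much water came in with the stock or internal standard.

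Any samples or QCs made up in water need the same treatment, and anything measured against today's curve should be rerun. When you refill the diluent bottle, write the recipe on the label.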